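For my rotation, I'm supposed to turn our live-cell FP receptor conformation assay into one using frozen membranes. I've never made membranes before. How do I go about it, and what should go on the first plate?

Make a crude membrane pellet, freeze it in aliquots, and use the first plate to see whether the agonist response survives each step. The prep takes about half a day, so book the ultracentrifuge first.

1. Grow four to six 15 cm dishes of sensor cells, plus some untransfected cells for background. Confirm the live response on harvest day.

2. Rinse and scrape into cold PBS, avoiding trypsin, and pellet at 500 g for five minutes. Keep everything cold from here.

3. Swell for 15 minutes in about 10 mL of 10 mM HEPES, pH 7.4, with 1 mM EDTA and protease inhibitors. Give 30 strokes in a tight Dounce and check breakage under a microscope.

4. Spin at 1,000 g for ten minutes and keep the supernatant.

5. Spin that at 100,000 g for 45 minutes and keep the pellet. Without an ultracentrifuge, 20,000 to 40,000 g for an hour works with some loss.

6. Resuspend through a fine needle in 0.5 to 1 mL of 20 mM HEPES, 100 mM NaCl and 3 mM MgCl2, pH 7.4, plus 10% sucrose. Measure protein, aiming for 1 to 3 mg/mL.

7. Snap-freeze single-use aliquots for storage at −80 °C, leaving one on ice.

That afternoon, compare fresh and thawed membranes in the same buffer without sucrose. Run triplicates at 2, 5, 10 and 20 µg in 100 µL, with vehicle or 30 µM PGF2α. Add a curve from 0.1 nM to 100 µM, with matched solvent, using 10 µg of thawed membranes, buffer blanks, untransfected membranes and live cells in their usual buffer. Use black plates for FRET, or white plates and substrate for BRET. Read a baseline, then follow the response for 30 minutes.

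The doses run high because prostanoid receptors can lose affinity when cells are broken, even with GTP added back, so allow for an EC50 10 to 30 times the live value. This may not hold for FP or your prep, so compare the two curves and check that both plateau before choosing a working dose.

Choose the least protein that gives a clean response, and confirm antagonist block next, which may also take a higher dose. Save every fraction until the plate works, because their fluorescence or luminescence will show where any missing sensor went.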